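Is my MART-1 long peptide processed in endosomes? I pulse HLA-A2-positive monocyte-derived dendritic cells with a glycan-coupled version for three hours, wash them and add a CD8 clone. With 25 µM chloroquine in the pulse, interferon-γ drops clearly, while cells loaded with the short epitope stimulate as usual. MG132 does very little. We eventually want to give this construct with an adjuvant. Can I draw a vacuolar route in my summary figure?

Abundant short peptide can saturate T cells even when dendritic cells have lost MHC-I, and limited evidence suggests that your chloroquine treatment can itself lower HLA-A2. Stain HLA-A2 under your pulse conditions, subtract background, and divide drug by vehicle for each donor. If it falls, you cannot separate impaired processing from reduced HLA-A2, so write only "chloroquine-sensitive".

Then test MG132, epoxomicin and a cathepsin S inhibitor with and without 100 ng/ml LPS added alongside antigen, checking HLA-A2 and viability. TLR4 stimulation can make presentation proteasome-dependent, so your figure may need two routes.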